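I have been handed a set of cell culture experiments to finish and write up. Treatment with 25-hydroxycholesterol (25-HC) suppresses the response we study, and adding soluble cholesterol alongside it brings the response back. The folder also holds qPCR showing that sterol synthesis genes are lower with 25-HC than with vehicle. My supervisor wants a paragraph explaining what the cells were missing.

My instinct is to write "cholesterol", but nobody measured RNA in the rescued cells. I would be assuming that their pathway stayed off. Added cholesterol can actually switch SREBP-2 targets back on in the presence of 25-HC. How widely that happens is uncertain, so I need to look in our cells.

I will run vehicle, each compound separately and the mixture within every biological replicate, measuring LDLR, HMGCS1, FDFT1 and DHCR7. Subtracting reference Ct from target Ct gives me ΔCt, and I will scale 2^(−ΔCt) to the matched vehicle.

If the mixture leaves those genes down, I can argue for a probable bypass. If they come up, I may simply have undone the treatment, and I cannot dismiss intermediates. My paragraph would then say that cholesterol opposed 25-HC and that the response followed biosynthetic gene expression.

To go further, I would want a statin effect that mevalonate reverses, along with direct tests of prenylation. The word "depleted" stays out until I have assayed cholesterol.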